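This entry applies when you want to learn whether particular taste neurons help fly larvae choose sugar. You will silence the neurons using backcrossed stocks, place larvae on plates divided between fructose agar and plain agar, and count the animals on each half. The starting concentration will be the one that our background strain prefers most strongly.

1. Include the driver with inactive silencer and each silencer without a driver, because the active stock might affect preference by itself.
2. Compare these controls with the background strain first. Backcrossed UAS-TNT controls on w1118 can respond weakly in larval odor tests with 1% propionic acid, so taste deserves a check.
3. Keep the concentration if they match. Otherwise, try more fructose and pick the lowest level that clearly attracts all three, since weak controls obscure real losses.
4. Test all genotypes together. Implicate the neurons only if silenced larvae trail both the driverless active stock and the driver with inactive silencer.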